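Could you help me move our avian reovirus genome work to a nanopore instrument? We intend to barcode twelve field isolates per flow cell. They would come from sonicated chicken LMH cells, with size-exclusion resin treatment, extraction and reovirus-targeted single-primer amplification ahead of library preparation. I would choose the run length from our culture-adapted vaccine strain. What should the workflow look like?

A library's host content is set before it reaches any sequencer. Chicken nucleic acid survives resin, so these field isolates can yield only a few percent viral reads despite amplification. An adapted control can mask this, going by one vaccine strain.

Insert chicken rRNA depletion ahead of reverse transcription, including probe hybridization, RNase H, DNase I and bead cleanup. That can make most reads viral, though you should measure the share on your instrument. Choose the barcode count and run length from a pilot of your own depleted field isolates.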